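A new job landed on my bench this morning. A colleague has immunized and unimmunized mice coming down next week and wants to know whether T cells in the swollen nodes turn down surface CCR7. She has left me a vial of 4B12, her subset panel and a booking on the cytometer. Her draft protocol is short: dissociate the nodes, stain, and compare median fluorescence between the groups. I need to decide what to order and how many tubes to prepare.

What else differs between these nodes? Chemokine levels might, and that matters because CCL19 sitting on CCR7 can keep 4B12 off. Her protocol would give the same dim peak whether the receptor had gone or was merely occupied. I need to see each sample with its ligand left on and with it taken off.

I'll order CCL19 for a pilot. The effect has a thin evidence base and hasn't appeared consistently across labs, so I want to see it in my own hands. If loading spare control cells on ice leaves their staining unchanged, I can stain directly. Otherwise, I'll expose them to ice-cold 0.2 M acetic acid plus 0.5 M NaCl for 15, 30, 45 or 60 seconds. I want the earliest point at which signal returns with no cost to survival, lineage markers or CCR7 on cells I never loaded.

On harvest day everything stays on ice. A warm rest is tempting, but receptors would recycle as ligand came off, and I couldn't separate the two.

Each mouse in both groups needs four tubes: acid, mock, and a fluorescence-minus-one for each. The acid step comes before any antibody. When the timer sounds, I'll flood the cells with cold buffered medium, wash twice, and stain everything under identical conditions with a viability dye, staying cold if it's bright enough.

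For each matched subset, S will be the median minus background. I'll give her both values, plus 1 − S(mock)/S(acid) per mouse as an approximate hidden share, and test whether the wash changes the gap between groups.

Should dim samples come up to the washed controls, I'll write "reduced staining consistent with receptor occupancy." Should controls come down, I've probably damaged them. Any gap that stays sends me to permeabilized staining and mRNA, as internalization or lower synthesis could also be involved. I'll save tissue to measure CCL19, and we'll need node and target tissue counts before claiming anything about retention.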